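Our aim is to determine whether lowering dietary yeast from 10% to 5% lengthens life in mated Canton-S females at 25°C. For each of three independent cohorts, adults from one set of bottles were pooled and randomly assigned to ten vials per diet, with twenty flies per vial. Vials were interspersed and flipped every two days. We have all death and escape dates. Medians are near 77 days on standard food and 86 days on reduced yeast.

The first design question is whether the groups could have differed before treatment. When lifespans are compared between separately maintained stocks, one stock may carry a persistent, symptomless infection such as Nora virus, making the other look long-lived. Those comparisons require viral screening and, where needed, cleaning. Here, both groups were drawn at random from the same pool of adults. They have no separate stock histories to confound with diet, so the ordinary analysis can proceed.

1. We will reconcile each vial's records with its starting count. Escaped or accidentally killed flies will be censored on the date they were last seen alive.
2. We will draw Kaplan–Meier curves for each diet within each cohort and read off the six medians. Curves for individual vials will be inspected for recording errors and food failures, and any exclusion will be reported with its reason.
3. We will state the control's absolute lifespan. Its median of about 77 days sits within the roughly 70–90 days that healthy wild types can reach at this temperature, and gives no sign of a depressed baseline.
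4. We will analyze the medians by ANOVA, with diet as the treatment and cohort as a block. Flies sharing a vial also share its conditions, so counting each as independent would overstate our precision. There is one planned contrast, and any additional comparisons will receive a multiplicity correction.
5. We will report the average difference in days with its 95% confidence interval. For each cohort, we will also calculate percentage extension as 100 × (reduced-yeast median − standard median) / standard median.

If the cohorts agree and the interval lies above zero, we will conclude that reduced yeast extends female lifespan in this stock under these conditions. If the interval includes zero, we will report the estimate as inconclusive.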